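It seems safe, in receptor work, to call any binding that an unlabelled competitor removes specific. With antibody fragments bearing cell-penetrating peptides, though, competition can lower binding even on receptor-negative cells, possibly by disrupting nonspecific contacts. That drop needs discounting. In general, whatever a blocker does where its target is absent cannot be credited to the target.

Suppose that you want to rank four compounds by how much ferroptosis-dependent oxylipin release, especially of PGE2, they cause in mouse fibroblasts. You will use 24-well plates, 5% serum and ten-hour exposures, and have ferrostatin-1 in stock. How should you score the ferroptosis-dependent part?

The tempting score is whatever ferrostatin-1 removes. But uninduced cultures are your receptor-negative cells, and the drug can lower their prostaglandin release too. A compound that raises PGE2 by an unrelated route could therefore rank highly, even appearing fully rescued. Because suppression may scale with production, compare ratios here instead of subtracting drops.

1. Run each compound with and without ferrostatin-1, beside vehicle, ferrostatin-1 alone and cell-free medium. Match serum and time, and record cell numbers and death.
2. Score an oxylipin only if the compound raises it above both vehicle and cell-free medium. Smaller rises may reflect lost consumption by dying cells.
3. Divide compound by vehicle, and co-treatment by ferrostatin-1 alone.
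4. Where the second ratio is clearly smaller, rank by the first ratio minus the second, which estimates the dependent amount in multiples of vehicle if suppression is proportional, giving confidence intervals and absolute concentrations. Mark similar ratios as unresolved, even when co-treatment matches untreated cells.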